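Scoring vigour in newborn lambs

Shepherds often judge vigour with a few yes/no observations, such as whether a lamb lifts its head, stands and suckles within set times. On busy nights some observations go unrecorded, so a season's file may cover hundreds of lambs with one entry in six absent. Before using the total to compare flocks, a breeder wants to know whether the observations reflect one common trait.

The Rasch model gives the chance of a yes as p = 1/(1 + exp(δ − θ)), for vigour θ and item difficulty δ. Estimate it from the recorded entries alone by marginal maximum likelihood, and derive scalability H from item pairs.

Rounding p to complete the file makes lambs behave more predictably than the model allows. The distortion persists through refitting, so the Q1 fit test frequently rejects a correct model, even when observations were missed by chance.

Where completion is necessary, draw each entry randomly with probability p, which keeps false rejection near its intended level. Complete only records with more than half their entries, keep the rest unchanged, and retain the initial difficulties. Fully observed lambs offer a further fit check, but overestimate vigour if weak lambs are missed more often.

Support for this advice comes from short binary scales. Before discarding an observation, simulate flocks from the fit, remove entries at the actual rate, both randomly and favouring weak lambs, and compare rejection, H, reliability, variance and difficulty spread with the full versions.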